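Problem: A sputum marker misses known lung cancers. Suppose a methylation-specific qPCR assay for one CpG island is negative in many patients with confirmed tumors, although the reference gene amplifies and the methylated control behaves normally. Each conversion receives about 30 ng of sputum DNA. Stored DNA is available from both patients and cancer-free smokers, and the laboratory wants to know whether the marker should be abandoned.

Try a second assay on the opposite strand and a different region of the island before dropping the marker. In low-input urine testing for prostate cancer, such pairs often detect different patients, and accepting either result raises sensitivity, usually at a smaller cost in specificity. A negative from one assay there does not establish that the whole island is negative, even with good controls. The overlap in sputum should be treated as unknown and measured.

Keep the new amplicon under 200 bp. Run both assays on all stored cases and controls, since retesting only the missed cancers would hide the added false positives. Call the island positive when either amplifies, and count it once in any panel.

Starting from the more sensitive assay, calculate the fraction of all cases that the other adds, and then the fraction of all controls that it adds. A useful partner adds a clearly larger share of cases, whereas similar shares suggest little diagnostic value. Keep the marker as a pair if the recovered cancers justify the extra smokers sent for investigation.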